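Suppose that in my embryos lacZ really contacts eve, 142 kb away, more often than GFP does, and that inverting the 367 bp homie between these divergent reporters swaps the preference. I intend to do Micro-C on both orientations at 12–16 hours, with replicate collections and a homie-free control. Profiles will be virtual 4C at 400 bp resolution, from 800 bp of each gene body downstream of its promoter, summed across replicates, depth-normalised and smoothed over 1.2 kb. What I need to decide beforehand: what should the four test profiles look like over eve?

Micro-C counts ligations between nucleosome-sized fragments crosslinked close together. Each virtual 4C profile therefore reports how often that reporter's body lies near each part of eve, averaged over all nuclei. Without homie-dependent contact, both reporters would show a low, smooth background at 142 kb. Their few kilobases of separation would barely alter that background, and the homie-free control measures it directly.

Viewpoint choice could conceivably manufacture a preference, since two 800 bp windows can differ in nucleosome occupancy, mappability or distance from homie. To explain a reversal, however, that bias would itself have to reverse when a 367 bp element is inverted. The windows are identical in both lines, so a fixed bias could make the swap lopsided but could not create it. Gene-body windows also use sequence unique to each reporter, avoiding confusion with endogenous homie or any eve-derived promoter.

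The other concern is that both reporters are tethered near eve, which might blur their difference. That should lift the disfavoured reporter above background, but nucleosome-scale fragments can distinguish viewpoints kilobases apart. Smoothing over 1.2 kb will soften individual peaks without erasing a preference across a domain of roughly 16 kb.

The four profiles should thus form two reciprocal pairs. In the lacZ-favouring orientation, lacZ should show clear enrichment across the eve domain and GFP a weaker signal. After inversion, GFP should be the higher profile and lacZ the lower. Enrichment will probably be uneven, with peaks near the boundaries or regulatory elements, and the weaker profiles may still exceed the homie-free control. The deciding measure is the lacZ-to-GFP contact ratio summed over eve, which should fall from above one to below one on inversion, allowing for any viewpoint bias. Exact mirror-image heights are not required.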